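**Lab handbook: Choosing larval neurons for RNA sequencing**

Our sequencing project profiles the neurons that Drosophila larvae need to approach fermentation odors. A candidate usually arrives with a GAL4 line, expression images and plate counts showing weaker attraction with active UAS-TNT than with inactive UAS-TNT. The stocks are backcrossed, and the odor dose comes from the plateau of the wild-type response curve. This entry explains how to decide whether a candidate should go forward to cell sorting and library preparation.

1. **Add two crosses without GAL4.** Cross each TNT stock to the background strain, alongside the two driver crosses. The active strain can reduce attraction by itself, so the submitted counts could send us to sequence irrelevant cells. Leaky expression and insertion effects are possible but unproven causes. Inactive TNT cannot mimic a leak of active protein, and backcrossing keeps the insertion.

2. **Let the controls set the dose.** Test active alone, inactive alone and driver with inactive at several concentrations. Take the lowest at which all three are robustly and similarly attracted, and record it before testing silenced larvae. Take most care here, because a dose on the wild-type plateau may still be too weak for the active strain. For propionic acid, try 5% and verify it. Keep the original dose if the controls behave normally there.

3. **Repeat the pilot for each new stock or odor.** The evidence for this artifact covers one odorant and assay, and there is no standard correction. A crawling test is no substitute, since larvae can move well and smell poorly.

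4. **Run all four genotypes together.** This keeps daily variation out of the comparison. Use about 20 plates of 50 larvae per genotype. Score each plate as (O − S)/(O + S), where O and S are the counts in the odor and solvent zones.

5. **Require two differences.** After a two-way ANOVA on driver presence and TNT form, post-hoc tests must separate silenced larvae from both driver with inactive and active alone. Report (driver with active − driver with inactive) − (active alone − inactive alone) with a confidence interval, because this subtracts the strain's own contribution.

6. **Seek independent support.** An unrelated driver with active TNT should leave attraction intact. Where possible, add a test free of TNT, such as a receptor mutant.

7. **Sort only candidates that pass.** Record the concentration with the samples, since other doses may use other pathways.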